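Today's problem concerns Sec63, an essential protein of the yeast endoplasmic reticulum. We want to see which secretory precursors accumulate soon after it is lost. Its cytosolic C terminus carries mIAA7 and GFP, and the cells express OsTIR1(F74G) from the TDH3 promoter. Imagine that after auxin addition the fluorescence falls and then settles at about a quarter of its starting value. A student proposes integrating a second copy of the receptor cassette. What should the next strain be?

Replace the TDH3 promoter with the moderate ADH1 promoter, and keep a single receptor copy. The student assumes that leftover protein means too little receptor, but ADH1 already provides enough. At TDH3 levels, you can get shallower depletion along with greater loss in untreated cells. One unproven explanation is that Sec63 and the ubiquitin ligase each end up bound to different receptor molecules and never meet.

Not every target suffers this penalty, and few have been examined, so run the old and new strains together, ideally with a weak RNR1 version. Give growing cells 0.5 µM adamantyl-auxin and sample at 0, 15, 30, 60, 90 and 120 minutes. Subtract untagged background from every reading. Dividing each time point by time zero gives the fraction remaining. One minus the ratio of time zero to a receptor-free tagged strain gives basal loss.

Choose the strain with least Sec63 at harvest and acceptable basal loss. Even membrane proteins around the 80th to 90th abundance percentile can be over 95% gone within an hour.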